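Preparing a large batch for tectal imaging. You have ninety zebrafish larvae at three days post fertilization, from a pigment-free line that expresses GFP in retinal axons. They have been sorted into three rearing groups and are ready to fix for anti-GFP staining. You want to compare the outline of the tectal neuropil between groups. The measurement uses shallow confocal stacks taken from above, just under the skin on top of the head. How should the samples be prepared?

Fix in paraformaldehyde, permeabilize and stain the larvae whole as usual, then mount them dorsal side toward the objective.

Brains need isolating when the eyes, jaw and gills conceal ventral or lateral targets. With ninety larvae, that would justify trichloroacetic acid fixation and a brief collagenase digestion, which frees brains without hours of dissection. Your stacks, however, cover only the dorsal surface, so none of those tissues lies in the light path. Leave the brains in place, and keep orientation and imaging settings consistent across the groups.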